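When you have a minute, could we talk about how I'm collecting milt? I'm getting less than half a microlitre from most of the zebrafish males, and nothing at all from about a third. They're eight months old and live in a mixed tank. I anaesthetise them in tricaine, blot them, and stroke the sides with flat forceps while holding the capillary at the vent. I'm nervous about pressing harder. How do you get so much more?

Don't press harder. Zebrafish often give only about a microlitre, and a few blanks are normal. My best bet is that your males are spawning in the mixed tank and have little left when you collect. I'd work through these in order:

- Separate the males from the females for one to two weeks, then collect soon after the lights come on.
- Improve their condition with low stocking density and two or three feeds daily, including brine shrimp. Skip feeding on the morning of collection.
- Check your technique. Set the fish belly up in a damp, slit sponge under a dissecting scope, part the pelvic fins, and stroke gently from mid-flank towards the vent. Touch a 5 or 10 µl capillary to the opening, and stop after a few empty passes.
- Dry around the vent and fin bases especially well, because water activates the sperm and they are spent in about a minute.

To find the cause, compare six separated males with six from the mixed tank on the same morning. If the separated fish do better, it was depletion. If both groups are poor, have a practised colleague try some proven breeders, which helps distinguish technique from stock. Keep the good donors and rest them for two to three weeks between collections.

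You may already have enough, since half a microlitre of opaque white milt can fertilise a clutch. Expel it straight into about 10 µl of ice-cold Hanks' solution or E400 extender, and check motility by adding water to a little on a slide. Pool several males if paternity doesn't matter.

If you still need more, dissect the testes from a euthanised male into cold extender, which yields considerably more sperm.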